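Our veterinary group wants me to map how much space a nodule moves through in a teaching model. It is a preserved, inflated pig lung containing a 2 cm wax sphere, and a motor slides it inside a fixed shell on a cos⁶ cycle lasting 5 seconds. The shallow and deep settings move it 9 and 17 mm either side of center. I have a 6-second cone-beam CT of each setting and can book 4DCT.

Each cone-beam image is assembled from views taken one after another around the lung. Many views will catch my sphere resting at exhale, but few will catch it anywhere else. Once the path is long enough, those other positions abruptly drop out of the contour.

For a 2 cm target, I expect a full envelope through 10 mm amplitude and only about 1.2 times the static volume from 15 mm. The static volume is πd³/6, or 4.2 cc, and amplitude A adds πd²A/2. My shallow setting therefore sweeps about 10 cc and should show it. My deep setting sweeps about 15 cc but will probably show 5 cc. Simply outlining these images could teach students that deeper breaths move the nodule less.

I'll get a 4DCT maximum intensity projection and a 60-second scan, register on the shell, and contour at −600 HU with manual cleanup in one lung window. Those will define the deep envelope. The cutoffs come from synthetic lung, so I'll step through intermediate amplitudes to check them in this tissue.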